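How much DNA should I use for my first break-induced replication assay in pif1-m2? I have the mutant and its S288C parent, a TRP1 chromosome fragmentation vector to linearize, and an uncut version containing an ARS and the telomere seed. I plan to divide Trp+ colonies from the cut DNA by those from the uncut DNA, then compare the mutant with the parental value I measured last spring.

Use 100 ng of each, but change your circle to a seed-free TRP1 CEN/ARS plasmid such as pRS314. Circles retaining a telomere seed can give no pif1-m2 transformants despite needing no repair, leaving your ratio undefined or misleadingly high. This rests on one vector, so test yours alongside if you want to check. Split each competent preparation between linear vector and pRS314, correct the counts for the fractions plated, and divide linear by circular. Remeasure the parent this way too. Switching controls shifts the efficiencies, so last spring's value is not comparable.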